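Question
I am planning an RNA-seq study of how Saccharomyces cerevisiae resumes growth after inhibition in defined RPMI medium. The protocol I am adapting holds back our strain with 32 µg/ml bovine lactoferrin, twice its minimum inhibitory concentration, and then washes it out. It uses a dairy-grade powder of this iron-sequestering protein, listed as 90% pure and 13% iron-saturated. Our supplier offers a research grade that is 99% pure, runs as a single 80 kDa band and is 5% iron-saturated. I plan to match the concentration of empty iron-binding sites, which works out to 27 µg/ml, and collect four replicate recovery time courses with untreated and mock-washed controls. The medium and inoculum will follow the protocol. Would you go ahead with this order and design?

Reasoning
The arithmetic holds, since both preparations supply about 25 µg/ml of iron-free lactoferrin equivalent, or 0.6 µM of empty sites. Matching on that basis assumes, however, that those sites cause the inhibition. The protocol established only that a particular dairy powder does.

Iron sequestration is plausible. RPMI contains no added iron, so this capacity could exceed the trace contamination. Extra iron arriving with the new protein is no concern because it carries less, and the unchanged medium and inoculum should keep iron supply and demand similar.

What does change is the material outside the calculation, which falls from 3.2 to about 0.27 µg/ml. From general knowledge of this protein, dairy preparations can contain cleavage products and other basic milk proteins, and cationic lactoferrin fragments can attack fungal membranes far more potently than the intact molecule. A few micrograms per millilitre of a 3 kDa peptide is about micromolar, so this fraction cannot be dismissed as too small to matter. A product that runs as a single 80 kDa band may have lost part or most of the active ingredient. The specifications do not prove this, but nothing stated excludes it.

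The dose leaves little room for such a loss. At twice the minimum inhibitory concentration, anything beyond a twofold fall in potency permits growth. Four replicate time courses could then reproducibly describe cells that had never been held back. Untreated and mock-washed controls would account for handling and expose the failure, but could not supply the missing recovery. Simply raising the dose might restore inhibition through a different mechanism, with a different transcriptional aftermath.

The study needs a dependable, reversible arrest, and higher purity offers no assurance of that. The risk of weaker activity is substantial enough to decline the substitution. The order should be for the protocol's dairy grade, in one lot large enough for every replicate, with a small growth test confirming arrest at 32 µg/ml and regrowth after washing. The time courses can then proceed as designed, described as recovery from that preparation.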